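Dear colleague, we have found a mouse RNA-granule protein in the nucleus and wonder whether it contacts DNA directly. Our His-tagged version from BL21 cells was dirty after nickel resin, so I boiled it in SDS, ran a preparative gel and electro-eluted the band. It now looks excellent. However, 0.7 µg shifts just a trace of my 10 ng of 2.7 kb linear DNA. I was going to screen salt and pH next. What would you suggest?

First compare RNase-treated protein with mock-treated protein from the same tube. BL21 RNA can travel with your protein through every step you describe and block DNA binding, and a buffer screen would carry it into every condition.

Per 500 ng protein, begin with 0.5 units of RNase A and 20 units of T1 for half an hour at 37°C, reducing to the smallest dose that works. Only then add your DNA, testing 0.1–0.8 µg of each portion.

Because RNase A can shift DNA, give each carryover level its own lane with probe. Also run probe by itself and both protein portions by themselves, since bacterial DNA can resemble a complex. You are looking for dose-dependent loss of free probe and a band that those controls cannot explain.

Digestion sometimes precipitates protein or leaves RNA attached. Check for soluble protein, a gel clear of RNA, and an A260/280 of roughly 0.5–0.7 after fragment removal. Otherwise, try anion exchange, or wash with 4–8 M urea on your nickel column and refold. Neither is proven to improve DNA binding, so assay again afterward.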